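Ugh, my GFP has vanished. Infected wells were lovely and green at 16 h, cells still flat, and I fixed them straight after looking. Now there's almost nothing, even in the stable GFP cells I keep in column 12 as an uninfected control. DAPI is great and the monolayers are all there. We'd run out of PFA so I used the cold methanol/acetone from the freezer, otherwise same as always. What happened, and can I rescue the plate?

It was almost certainly the methanol/acetone. Solvent fixation denatures GFP and can wash the soluble protein out of cells, while leaving DNA staining intact. Losing the signal in column 12 too points to the fixative, so there's no reason to doubt your infection.

The fluorescence is unlikely to return usefully, but you can often rescue the plate with an antibody. Rehydrate in PBS, block in 3% BSA for 30 minutes, and add a polyclonal anti-GFP at around 1:500 for an hour at room temperature or overnight at 4°C. Wash, then add a secondary at 1:1,000 for an hour. A red or far-red one keeps the result separate from residual green, and you don't need to permeabilise.

Try a couple of column 12 wells and an infected well first, with a secondary-only control. If too little GFP remains, stain for a viral antigen, as many of those antibodies work well after methanol/acetone. Meanwhile, keep the plate in PBS in the fridge, and check that the acetone hasn't clouded the plastic. Rescued percentages should be usable against the plate's own controls, but intensities won't match earlier runs.

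Next time, use 4% PFA for 15 to 20 minutes, or your validated inactivation time. If you run out again, 10% neutral buffered formalin usually preserves GFP well enough, or you can image live if containment allows.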